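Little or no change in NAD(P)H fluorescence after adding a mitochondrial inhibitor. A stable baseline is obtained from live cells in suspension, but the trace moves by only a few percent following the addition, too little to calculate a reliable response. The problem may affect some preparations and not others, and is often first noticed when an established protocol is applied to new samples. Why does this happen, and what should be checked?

Usually either the NAD pool is already largely reduced or the cells were barely respiring, leaving the inhibitor little to change. The quickest test is to add titrated FCCP (0.5 to 2 µM) and rotenone (1 µM) to separate aliquots, alongside cells known to respond.

- If FCCP lowers the signal but rotenone does little, the pool was already reduced. Dense or settled suspensions turn hypoxic, so dilute, aerate and stir.
- If neither works in the new samples alone, suspect low respiration or substrate shortage. Check viability, supply glucose and glutamine, and retest at 37°C. Glycolytic or respiratory-deficient cells can give a truly flat trace.
- If both responses are small and the blank is bright, background is masking them. Wash into buffer without serum or phenol red, subtract the blank, and confirm excitation near 340 to 360 nm and emission near 450 nm.
- If the reference cells respond only to FCCP, replace the inhibitor and check mixing. Oligomycin is a poor test because it requires coupled respiration.

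Rinse cuvettes with ethanol between runs, since rotenone carryover can inhibit the next sample before recording starts. Where possible, express the baseline as a fraction of the range between FCCP and rotenone. If that range stays tiny, report it as such and measure oxygen consumption instead.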